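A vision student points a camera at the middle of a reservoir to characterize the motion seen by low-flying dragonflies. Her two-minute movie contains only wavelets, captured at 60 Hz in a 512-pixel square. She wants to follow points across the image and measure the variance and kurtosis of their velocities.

Use Kanade-Lucas-Tomasi tracking with a 129-pixel square window, one pyramid level and an 8-pixel forward-backward threshold.

**Why not keep the window small?** Even the default can mistake one wavelet for another, inflating both statistics with false jumps. A broad window combines many wavelets, and one level discourages distant matches.

**Why is the threshold so generous?** Changing wavelets seldom track back precisely, so a tight cutoff can remove most tracks.

**Are these values certain?** No, they were tuned qualitatively. She should replay tracks over her movie and look for isolated velocity spikes.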